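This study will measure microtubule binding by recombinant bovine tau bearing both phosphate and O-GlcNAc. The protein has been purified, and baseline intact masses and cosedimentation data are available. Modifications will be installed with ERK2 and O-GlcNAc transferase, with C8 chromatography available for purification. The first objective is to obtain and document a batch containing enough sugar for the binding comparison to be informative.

Fractions will be selected after glycosylation and before phosphorylation, because phosphate is expected to eliminate detectable sugar enrichment on C8 while improving glycosylation only about 1.4-fold. We will rank narrow fractions by mass gain divided by 203 Da. Low-ranking material will be desalted, glycosylated again and reranked after separation. The enriched pools will then receive ERK2, whose overall activity should be largely unaffected.

Because support for this order comes from a limited range of tau preparations, a bovine pilot must first show differing sugar counts among fractions and phosphate incorporation comparable to an unglycosylated control.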